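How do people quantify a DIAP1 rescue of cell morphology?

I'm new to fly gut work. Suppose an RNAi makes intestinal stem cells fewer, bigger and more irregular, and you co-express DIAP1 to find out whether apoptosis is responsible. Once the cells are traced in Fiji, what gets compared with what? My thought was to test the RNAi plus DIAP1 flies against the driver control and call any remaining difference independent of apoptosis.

Your key comparison should be against flies expressing only DIAP1. That transgene can make stem cells bigger without any RNAi, even when their number stays the same. Big cells also have wavier edges in any genotype, so your proposed test could find two "persistent" defects that DIAP1 put there. Here is how I would proceed.

1. Dissect driver control, DIAP1-only, RNAi-only and double flies at the same age. Make sure DIAP1 is working, for instance by seeing less stem cell loss.
2. Export area, aspect ratio and circularity. Fiji's circularity is the form factor, 4π × area/perimeter². It drops for long cells as well as wavy ones, so keep aspect ratio (major/minor axis) beside it.
3. Overlay the area distributions before touching shape. You have support for apoptosis-independent enlargement only if the doubles exceed DIAP1-only. If both are enlarged about equally, you can't tell.
4. For each genotype, draw circularity against area and get Spearman's correlation. You can skip size matching if there is no relationship or the areas already agree.
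5. Otherwise, pick a size band populated by all four genotypes and check that no group crowds one end. List the cell counts, as big control cells may be scarce. Don't just subtract the DIAP1-only average, because shape can track size more strongly under RNAi.
6. Within the band, take one median per gut. Run Mann–Whitney tests of doubles versus DIAP1-only to see whether the defect persists, and versus RNAi-only to see whether it is rescued. Without matching, merely having fewer big cells can pass for rescue.
7. Shift the band's edges and see whether the answer holds. Include the unfiltered results, since growth may be part of the true phenotype.

If matched doubles are as irregular as RNAi-only cells and worse than DIAP1-only cells, apoptosis probably isn't the main driver, though another type of death might be. There isn't much evidence on the DIAP1 size effect, and its mechanism is unsettled, so rely on step 3 to gauge it in your stocks.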